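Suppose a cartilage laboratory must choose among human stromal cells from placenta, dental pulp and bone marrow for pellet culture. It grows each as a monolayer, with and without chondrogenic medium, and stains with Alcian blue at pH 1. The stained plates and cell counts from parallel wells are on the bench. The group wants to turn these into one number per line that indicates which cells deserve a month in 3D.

Write the bound dye as T = C + M, where C is inside cells and M is in deposited matrix. Cartilage requires M, but overall blueness reports T, so a line with mostly C can equal one with mostly M.

Dividing by cell number gives C/N + M/N, which is still a sum. Subtracting controls gives ΔC + ΔM, and induction can raise C. Totals therefore serve only when C is negligible in every line.

What separates the terms is position. Before extracting anything, image coded wells at 10× and 20× in brightfield and phase contrast. Sort fields into unstained, intracellular, extracellular and mixed. Stacked cells mimic matrix, so clumps without matrix at their margins are unresolved.

Let f be the fraction of fields with blue outside cell outlines, including mixed fields. Then S = f(induced) − f(control) gives no credit for C. Require a reproducibly positive S and rank by it, tying lines within replicate scatter.

S is unvalidated and rests on qualitative equine observations, so test the choice in 28-day pellets with safranin O and type II collagen protein.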